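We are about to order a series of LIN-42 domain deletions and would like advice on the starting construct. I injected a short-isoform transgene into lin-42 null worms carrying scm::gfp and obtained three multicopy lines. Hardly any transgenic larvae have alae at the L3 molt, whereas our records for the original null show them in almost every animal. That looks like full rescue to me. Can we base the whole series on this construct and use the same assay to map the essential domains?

First score your injection strain without the rescue transgene, next to the unmarked null. The integrated scm::gfp array can nearly eliminate precocious alae on its own. If it does so in your strain, an inactive construct will look like a full rescue, and every domain will seem dispensable. Hold the order until you have worked through this plan.

1. Set up those two strains by hatching eggs sparsely onto food, because starved lin-42 animals also lose their phenotypes. Only about a quarter keep growing, so allow more than four eggs per animal scored.
2. Track several larvae through their molts to make sure vulval invagination marks the L3 molt.
3. Examine at least twenty per strain by DIC and record absent, partial and complete alae. Run Fisher's exact test on the fraction with any alae and on the fraction with complete alae. Normal seam counts cannot substitute for this comparison.
4. If the marker shifts either fraction, drop it from the assay. Should you need labeled nuclei, elt-5::his-24::mCherry is the best first candidate, subject to the same check. Another hypodermal array, mlt-10::gfp, suppresses heavily, so expression pattern is no guide.
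5. Whatever the outcome, confirm rescue without the seam reporter, comparing transgenic animals with siblings that lack the transgene. If rescue is weak, include a promoter-only array. Extra promoter copies might soak up a factor needed for early alae, although that idea is untested.
6. Increase the numbers when ranking constructs with intermediate activity. You need around 100 animals to estimate a fraction near 50% within ten percentage points.

Reporter suppression is documented for just one null allele and this one phenotype, so let your own controls decide. If the short isoform still rescues in the unmarked background, build the series from it and assay it there.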